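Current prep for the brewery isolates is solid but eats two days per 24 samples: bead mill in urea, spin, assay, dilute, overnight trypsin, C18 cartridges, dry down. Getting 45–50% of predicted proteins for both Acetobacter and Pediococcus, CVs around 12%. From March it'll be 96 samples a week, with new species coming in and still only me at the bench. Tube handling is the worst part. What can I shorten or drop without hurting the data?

I'd keep your chemistry and move it into 96-well plates, which should get all 96 samples through in the same two days.

- Harvest into deep-well plates and bead mill in racked cluster tubes or sealed plates. Check for leaks with dye first. If your mill only takes tubes, transfer straight after the spin.
- Drop individual dilutions by harvesting a fixed biomass, calibrated against protein yield for each species. Then assay only new species and a few spot checks.
- Digest just 10 to 20 µg, using a multichannel and keeping urea below 2 M.
- Replace the cartridges with a C18 or HLB plate, probably your biggest saving. Elute in a small volume and dry the whole plate.
- Keep overnight trypsin, since it costs no bench time.

If your LC has a trap column and the operator agrees, acidify, filter and desalt online, dropping both C18 and drying. Evotips do the same on an Evosep.

If milling remains the bottleneck, try TFA lysis (the SPEED protocol), which needs no beads but does need a fume hood and brief heating for Gram-positives. It suits many bacteria, but in Staphylococcus aureus it can give far fewer peptide identifications despite a normal protein yield, so compare identifications against milling before switching each species.

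Before March, run six split pellets per species through both workflows, looking for your current coverage and CVs below about 15%. Afterwards, randomise positions, include a pooled control on every plate, and check lysis for each new species by coverage as well as yield.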